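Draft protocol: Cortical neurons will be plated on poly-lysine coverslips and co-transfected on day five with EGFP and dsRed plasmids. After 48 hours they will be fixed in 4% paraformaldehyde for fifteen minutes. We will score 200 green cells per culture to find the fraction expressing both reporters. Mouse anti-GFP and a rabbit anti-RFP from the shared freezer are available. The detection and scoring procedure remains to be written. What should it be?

Comments: The missing section must justify treating two colours as two independent identifications. A binding reagent's name tells us what it was raised against, but not everything it binds. If it also attaches to the second target, the assay creates coincidences of its own.

With anti-RFP attaching to EGFP, cells that received just the green plasmid would be counted as having both. Co-transfection would look more dependable than it is. A true overlap of 50%, with 80% of the remaining green cells falsely red, would read as 90%.

Certain rabbit anti-RFP antibodies have this fault, though its frequency is unknown. They make EGFP-only cells double-positive and leave dsRed-only cells red-only, so neither high overlap nor the presence of red-only cells validates the stain. Please add these steps.

1. Transfect sister coverslips with EGFP alone and dsRed alone.
2. Fix, stain and image them identically to the experimental coverslips, including both primaries and both secondaries.
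3. Measure red intensity across the full range of EGFP-only cell brightness.
4. If those cells are red, repeat without anti-RFP. If the signal disappears, replace that antibody and rerun the controls. If it persists, investigate the secondaries, bleed-through and autofluorescence.
5. Set thresholds from the controls, confirm that EGFP-only cells score red-negative and dsRed-only cells remain detectable, and then count.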